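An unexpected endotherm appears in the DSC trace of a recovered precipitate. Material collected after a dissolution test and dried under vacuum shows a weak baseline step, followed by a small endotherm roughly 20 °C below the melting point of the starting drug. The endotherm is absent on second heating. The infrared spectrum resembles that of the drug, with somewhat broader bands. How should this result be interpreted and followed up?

The precipitate is most likely partly amorphous, with a small amount of a metastable polymorph. The step would be the glass transition and the endotherm the polymorph melting, while the broad infrared bands fit amorphous content. Absence on reheating says little, because many melts cool to a glass.

Two alternatives deserve checking. Residual polymer, surfactant or bile salt can depress the melting point of the original form, and a hydrate can give an endotherm as it loses water. If the drug is ionisable, also consider conversion between salt and free form.

I would follow up in this order:

1. Run powder X-ray diffraction with a long count, against the starting drug, excipients and dried medium. New reflections suggest another form, whereas the original pattern favours melting point depression. A halo alone means the crystals are below detection or form during heating.
2. Run TGA at the DSC heating rate. A matching mass loss points to a hydrate, which Karl Fischer titration can support. Hot-stage microscopy will show whether the event is a melt.
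3. Run modulated DSC on 3 to 5 mg at 2 °C/min, with about ±0.5 °C modulation every 60 seconds. A glass transition appears in the reversing signal. An exotherm comparable in area to the melt suggests that the crystals grew in the pan.
4. Assay the solid by HPLC for drug content and degradants, using solution NMR to identify anything unaccounted for.
5. Repeat the dissolution, collecting solid early and late. Examine it wet by Raman or diffraction, then again after a brief cold water rinse and drying.

If material is scarce, start with diffraction, since the sample is recoverable. Avoid calculating crystallinity from the starting drug's heat of fusion until you know the form. Base any explanation of the dissolution profile on the wet solid, because vacuum drying can collapse a hydrate to amorphous material or give an amorphous precipitate time to crystallise.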